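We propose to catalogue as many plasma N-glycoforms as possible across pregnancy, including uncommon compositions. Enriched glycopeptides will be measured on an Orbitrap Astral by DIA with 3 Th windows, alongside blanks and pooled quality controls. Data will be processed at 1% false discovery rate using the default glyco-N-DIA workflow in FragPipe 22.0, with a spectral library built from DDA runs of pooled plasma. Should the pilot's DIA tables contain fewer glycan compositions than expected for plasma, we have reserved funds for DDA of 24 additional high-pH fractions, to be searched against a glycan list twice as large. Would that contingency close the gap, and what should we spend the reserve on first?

More fractions and a larger glycan list will help if compositions are missing because DDA never sampled them or the search never considered them. Both are plausible for rare glycoforms. However, the contingency also depends on every identified glycopeptide surviving the journey into the DIA tables.

Narrow windows on the Astral make interference a less likely cause of wholesale losses. Enrichment bias or a restricted precursor range could exclude some glycans, but a deeper library would repair neither. Pooling dilutes forms specific to one stage of pregnancy, although it should spare the familiar plasma compositions.

The software handoff is more troubling. FragPipe identifies glycopeptides with tools designed for glycans, then builds the library with EasyPQP and quantifies with DIA-NN, both developed for ordinary peptides bearing a few well-catalogued modifications. Library conversion conventionally matches modification masses to Unimod entries, and Unimod covers only part of glycan diversity. A composition could therefore be confidently identified and still be dropped because it cannot be represented downstream. Large or unusual glycans would be especially exposed, and neither blanks, pooled controls nor the false discovery rate would reveal their absence. Whether version 22.0 behaves this way by default is uncertain, but if so, new identifications from 24 fractions would meet the same filter.

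The contingency alone is therefore more likely than not to leave much of the gap open. The reserve should go first to a short computational audit of the pilot, following each composition from the DDA identifications through the library to the DIA report. If well-supported compositions vanish entirely at a handoff, fund extended modification definitions or a quantification route that preserves them, such as Skyline with explicit glycan masses. Fractionation becomes worthwhile once that transfer is intact and the missing compositions prove absent from the DDA results themselves.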